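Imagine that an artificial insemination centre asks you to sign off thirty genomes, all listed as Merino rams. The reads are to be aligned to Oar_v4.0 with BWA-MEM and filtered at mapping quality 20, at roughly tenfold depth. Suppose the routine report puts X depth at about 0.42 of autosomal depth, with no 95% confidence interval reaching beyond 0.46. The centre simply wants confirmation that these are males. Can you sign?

A ram carries one X chromosome for every two copies of an autosome, while a ewe carries two. In principle, then, the depth ratio is a half for him and one for her. With this reference and filter, modern sheep come in lower, a little over 0.4 for males and around 0.75 for females.

When does that matter? It matters when there are ewes to recognise. The familiar human rule wants a female above 0.80, so a perfectly ordinary ewe can end up without a call. For that job, you would look at animals of known sex and try boundaries between the two groups.

Now look at our thirty. They are all listed as rams, and even the highest interval stops by 0.46. That is comfortably inside the human male boundary of 0.60, and inside the 0.50 you might try for sheep as well. A mislabelled ewe would have stood far above them. Moving the boundaries would alter none of these calls, so use the standard rule and sign for thirty males.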